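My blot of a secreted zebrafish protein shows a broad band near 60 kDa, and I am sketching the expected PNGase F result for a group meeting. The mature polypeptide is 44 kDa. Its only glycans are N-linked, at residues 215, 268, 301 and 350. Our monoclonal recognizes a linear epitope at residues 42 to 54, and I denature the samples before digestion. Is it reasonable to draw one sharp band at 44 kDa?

A hasty sketch might show that band as missing just because the antibody is a monoclonal with a linear epitope, and that would be the wrong prediction here. Such losses are a concern when an occupied glycosylation site lies within or beside the epitope. PNGase F changes the attached asparagine into aspartate, and the new negative charge may prevent binding even by an antibody that has no need for sugar.

Your epitope ends at residue 54, and the first glycan is at 215. With about 160 residues between them in a denatured protein, the stretch your antibody reads is the same before and after treatment.

Go ahead and draw a solid, sharper band near 44 kDa beside the broad untreated band at 60 kDa. When you run the experiment, load equal amounts of digested and mock-treated sample, and interpret the downward shift as removal of N-glycans. The band may look darker because the protein is concentrated into a narrower zone. If intermediate bands appear, try a longer digestion.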